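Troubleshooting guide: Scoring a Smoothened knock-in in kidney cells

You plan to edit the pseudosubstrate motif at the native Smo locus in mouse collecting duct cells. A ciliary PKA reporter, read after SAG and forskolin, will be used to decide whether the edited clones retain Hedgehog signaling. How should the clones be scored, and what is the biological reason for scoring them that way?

Measure Gli1 mRNA alongside the reporter, with and without SAG, including null and unedited cells. In fibroblasts with inducible Smoothened, W622A/R632A/R633A suppresses the reporter without inducing Gli1, so low phosphorylation cannot prove signaling.

Nobody knows why. The mutant might inhibit PKA enough for the reporter but too weakly for transcription, or it might disrupt another necessary step. Labs' results differ, and the split is not established in kidney cells or at native expression, so check your own clones. Score transcription from Gli1 and record suppression separately.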